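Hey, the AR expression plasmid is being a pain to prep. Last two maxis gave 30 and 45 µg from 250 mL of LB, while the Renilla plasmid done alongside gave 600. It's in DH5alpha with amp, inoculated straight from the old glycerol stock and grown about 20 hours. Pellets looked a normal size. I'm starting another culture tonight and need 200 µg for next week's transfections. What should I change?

Start from a fresh colony and use carbenicillin if you have it. Most likely, cells that have lost the plasmid are taking over: ampicillin is destroyed early in growth, so an old stock grown for 20 hours can give a normal pellet with little plasmid. The Renilla yield largely clears your kit.

1. Tonight, streak the stock on a fresh selective plate or, better, retransform DH5alpha with about 10 ng of verified plasmid. The delay still leaves time for next week.
2. Tomorrow morning, pick three or four colonies into 5 mL LB with 100 µg/mL carbenicillin or fresh ampicillin. Avoid satellites and unusually large colonies, and grow for about 8 hours.
3. Miniprep part of each and check the yield and a diagnostic digest. Pellet the best starter and resuspend it in fresh LB to remove the secreted beta-lactamase.
4. Dilute it 1:500 into two 250 mL cultures with antibiotic, each in a flask of at least 1 L. Shake at 37 °C for 14 to 16 hours.
5. Miniprep 2 mL before committing to the maxis. Around 5 µg or more suggests you'll have plenty, while under 1 µg means you should scale up.

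Check the backbone tonight too. If it has a pBR322-type origin, your yields may simply reflect low copy number, especially if every fresh clone is equally poor. In that case, grow 1.5 to 2 L and follow the kit's low-copy protocol with extra lysis buffer. Alternatively, add 170 µg/mL chloramphenicol in mid to late log phase and shake overnight to amplify the plasmid.

If the digests show deletions, switch to a strain such as NEB Stable at 30 °C. AR's repeat tracts can change length without showing on a digest, so sequence the clone you keep and make a new glycerol stock.

If you must grow tonight, use fresh antibiotic, stop at 16 hours and treat that culture as a backup.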